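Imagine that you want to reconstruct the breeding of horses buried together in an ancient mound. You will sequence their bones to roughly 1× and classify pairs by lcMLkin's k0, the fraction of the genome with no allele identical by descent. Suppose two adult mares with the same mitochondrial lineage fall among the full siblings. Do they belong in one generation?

**1. Why not just accept the cluster, as usual?** In comparable human data, it sometimes includes parent–offspring pairs. Horses might be affected too.

**2. What should you examine?** Whether or not genotype errors are responsible, plot mismatch rates in 1 Mb windows against secure pairs of both types at similar coverage. Mother and daughter should look flat, while sisters fluctuate as they share zero, one or two copies.

**3. What do you report?** Call the mares sisters if their profile and other relatives agree. If the evidence is ambiguous, report only first-degree kinship.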